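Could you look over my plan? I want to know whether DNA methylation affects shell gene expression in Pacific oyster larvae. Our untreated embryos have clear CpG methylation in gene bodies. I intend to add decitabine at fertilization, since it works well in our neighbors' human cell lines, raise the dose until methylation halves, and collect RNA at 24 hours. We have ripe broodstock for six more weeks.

Spend your first spawnings comparing drugs. Cytidine analogs transfer unreliably to invertebrate embryos: decitabine can block cleavage, and 5-azacytidine can disrupt development without detectably demethylating. Chasing a halving may just kill your oysters.

Alongside decitabine and solvent controls, test zebularine (10, 25, 50 and 100 µM) and GSK-3484862 (5 µM). The latter demethylates Nematostella embryos strongly without visible harm, but needs checking in oysters. Measure methylation by shallow enzymatic methyl sequencing in at least three crosses. Take the lowest reproducibly demethylating dose that preserves gastrulation and body plan, and base replication on the loss you find, however small.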